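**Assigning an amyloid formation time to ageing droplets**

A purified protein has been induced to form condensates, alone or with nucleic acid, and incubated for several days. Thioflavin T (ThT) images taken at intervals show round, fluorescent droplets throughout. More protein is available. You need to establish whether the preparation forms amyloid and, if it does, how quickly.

Do not make droplet brightening a requirement, even alongside other criteria. Fresh condensates already stain, probably because viscosity hinders the dye's rotation, and they can look unchanged while fibrils accumulate. Take the timing from the whole sample.

1. Prepare fresh mixtures with 10–20 µM ThT in a sealed plate. From mixing onward, read every 15 minutes at 440 nm excitation and 485 nm emission. Hold temperature and agitation constant, with a gain at which preformed fibrils do not saturate the detector.
2. Subtract a blank of dye plus any nucleic acid. If available, run a variant that condenses but forms no fibrils.
3. For wells clearly exceeding control drift, calculate f(t) = (F(t) − F0)/(Fplateau − F0), with F0 the fresh-condensate signal. Report the time at f = 0.5 across independent preparations. This need not mean that half the protein has converted.
4. Extend runs that have not plateaued, give two-phase curves separate half-times, and record flat ones as no conversion detected.
5. Compare fresh and aged material by negative-stain electron microscopy. Call conversion when new, unbranched fibrils accompany a sustained rise. The fibrils may be labile, so do not demand detergent resistance.
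6. Check that adding preformed fibrils shortens the half-time and that fibrils also form without dye.
7. Keep light microscopy for documenting condensation and shape.

The evidence for unchanged brightness is limited and visual, and the cause is unsettled. Your condensates may brighten, but check that against the bulk curve before timing from images. Bulk readings cannot place fibrils inside or outside droplets. They also miss fibrils that bind ThT poorly, which call for an electron microscopy time course. Proof of cross-β structure takes diffraction or structure determination.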